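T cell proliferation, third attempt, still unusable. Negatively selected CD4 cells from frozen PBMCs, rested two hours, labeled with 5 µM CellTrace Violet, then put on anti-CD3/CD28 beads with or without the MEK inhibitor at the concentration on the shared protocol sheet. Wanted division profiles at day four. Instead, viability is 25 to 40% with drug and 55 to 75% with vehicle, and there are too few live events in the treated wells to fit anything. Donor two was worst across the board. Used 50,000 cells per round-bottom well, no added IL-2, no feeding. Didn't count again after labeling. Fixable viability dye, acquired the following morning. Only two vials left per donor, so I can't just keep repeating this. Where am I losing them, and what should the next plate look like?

My best bet is that the cells are stressed by thawing and labeling, and too much MEK inhibitor then finishes them off, partly by cutting IL-2 production. Without a recount, you're probably also plating fewer than you think.

Pilot with one vial from your best donor, or spare PBMCs. Thaw with DNase and rest overnight before selection. Label with 1 to 2 µM CellTrace Violet at a million cells per mL for 20 minutes at 37°C, quench with complete medium, wash and recount. Plate 100,000 live cells in 200 µL with one bead per cell.

Run duplicates of vehicle and the current dose, plus 3-, 10- and 30-fold dilutions, each with and without 30 IU/mL IL-2. Match DMSO at 0.1% or less, and include unstimulated and unlabeled stimulated controls. Check viability after labeling and in spare wells at 24 hours. On day four, acquire immediately, or stain and fix before holding overnight.

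Poor viability before plating points to thawing or handling, healthier unlabeled wells implicate the dye, and dose-dependent death implicates the drug. Use IL-2 only if needed, since it can mask part of the inhibition. If every active dose kills by day four, read at day three and pool wells. Save donor two until the conditions work.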